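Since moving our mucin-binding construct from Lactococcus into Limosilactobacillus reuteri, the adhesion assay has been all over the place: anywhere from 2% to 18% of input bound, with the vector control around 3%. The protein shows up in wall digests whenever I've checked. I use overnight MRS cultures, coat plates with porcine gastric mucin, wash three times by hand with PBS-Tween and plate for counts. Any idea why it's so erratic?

I'd suspect clumping first. Many L. reuteri strains autoaggregate, and a surface adhesin can make it worse. Clumps settle onto mucin, wash off unpredictably and plate as single colonies, distorting both input and bound counts. Check both suspensions under the microscope, and compare settling of construct and vector cells over your assay time. If they clump, disperse them thoroughly, use a lower density and read out by fluorescent labelling or qPCR.

Next comes culture state. Overnight MRS cultures vary in acid stress, viability and surface display, and a positive wall digest doesn't show that the protein is exposed. Subculture, harvest at a fixed OD600 around 0.6 to 1, and wash into buffer at a fixed pH.

Hand washing and uneven coating are third. Use one mucin batch, coat overnight at 4 °C, and wash gently with a multichannel, keeping Tween at 0.05% and never letting wells dry.

To separate these, run three independent cultures of each strain on one plate, both overnight and exponential, with four wells each plus blocked wells without mucin. Scatter between wells points to clumps or handling, scatter between cultures points to physiology, and binding without mucin means general stickiness. If cultures still differ, stain intact cells for flow cytometry to see whether only a variable fraction displays the protein.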